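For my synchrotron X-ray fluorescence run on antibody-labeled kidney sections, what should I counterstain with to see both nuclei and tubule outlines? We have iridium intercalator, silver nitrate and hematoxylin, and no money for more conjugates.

Use the iridium for nuclei, and get tubule outlines from the tissue's own sulfur and scatter signals, with hematoxylin for an optical reference.

After the antibodies, apply iridium at about 0.5 µM for 30 minutes, wash in buffer, rinse briefly in ultrapure water and air dry. Ask for about 12 keV, since you must exceed the iridium L3 edge at 11.2 keV. XRF is less sensitive than mass cytometry, so bring a section stained at around 2 µM too. Fit full spectra to separate iridium from zinc.

Faint cytoplasmic iridium, sulfur and Compton scatter will often distinguish tubule walls from lumens, though touching tubules may merge. A helium path helps with sulfur. Check this on your first small scan.

Hematoxylin's aluminum is effectively invisible in a typical hard X-ray setup, so use it on an adjacent section, or on the same one after scanning, and register the images using glomeruli and nuclei. If your histology core can add PAS, you'll get crisp basement membranes cheaply.

Keep the silver nitrate off these sections. Even when dilute, it can form flakes with the iridium stain that contain both metals and could pass for nuclei in your iridium map. It also precipitates with buffer chloride, doesn't selectively outline tubules on its own, and its L emission overlaps argon from air, while its K edge needs over 25.5 keV.

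Photograph every mounted section beforehand so that you can find your regions quickly.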